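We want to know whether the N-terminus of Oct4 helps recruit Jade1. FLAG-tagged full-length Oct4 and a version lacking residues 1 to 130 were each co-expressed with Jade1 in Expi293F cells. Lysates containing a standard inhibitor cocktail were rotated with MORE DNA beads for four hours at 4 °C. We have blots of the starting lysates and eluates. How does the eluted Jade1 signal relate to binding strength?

Below saturation, recovered Jade1 scales roughly as affinity × starting Oct4 × survival × available Jade1. Starting blots omit survival. A truncation can degrade selectively even in cold lysate, mimicking weak affinity, and ordinary cocktails barely inhibit the proteasome.

Therefore add 20 µg/mL MG-132 alongside the cocktail in every lysate and binding buffer. Evidence is thin, so blot whole reactions, beads included, and confirm that final/starting signal approaches one.

With bait recovery matched, divide bound Jade1 by its input, which constructs can alter, and subtract the Jade1-only ratio. Keep MORE, whose dimer configuration favors recruitment.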